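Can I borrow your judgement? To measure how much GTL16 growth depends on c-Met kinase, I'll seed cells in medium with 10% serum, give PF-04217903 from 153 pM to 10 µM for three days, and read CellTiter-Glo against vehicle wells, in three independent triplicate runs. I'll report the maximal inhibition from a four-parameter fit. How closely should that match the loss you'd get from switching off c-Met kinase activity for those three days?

Start with the drug going into the well. Some binds serum protein, and some may be lost to plastic or metabolism over three days. But PF-04217903 inhibits cellular c-Met at roughly 5 to 20 nM, so your top dose is hundreds of times higher than that. Even if only a tenth stayed available, you would still have near-complete inhibition and enough concentrations to define the plateau.

Once inside, could it also block IGF1R, which serum can stimulate? To inflate your maximum, it would have to inhibit that kinase at these doses and remove growth that survives c-Met blockade. This compound is exceptionally selective for c-Met, with a margin of roughly a thousandfold or more over other kinases, and your plateau should arrive by a few hundred nanomolar. A meaningful IGF1R contribution is therefore unlikely. Any off-target effect at the highest doses should appear as a second decline beyond that plateau.

From there, loss of signalling becomes fewer cells, less ATP and less light. Arrested cells may be smaller and hold less ATP, and surviving cells keep contributing signal, so the curve needn't reach zero. Switching off the kinase by any other means would have those same consequences, however, so they don't create a mismatch on this readout.

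I would expect the fitted maximum to match the loss from switching off c-Met kinase closely, probably within ordinary assay variation of roughly five to ten percentage points. Leave the bottom of the fit unconstrained, keep DMSO matched, and seed so that vehicle wells are still growing at the end. Report it as the reduction in ATP signal relative to vehicle at 72 hours. A day-zero plate would additionally help you judge whether the remaining signal reflects arrest, continued growth or net cell loss.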